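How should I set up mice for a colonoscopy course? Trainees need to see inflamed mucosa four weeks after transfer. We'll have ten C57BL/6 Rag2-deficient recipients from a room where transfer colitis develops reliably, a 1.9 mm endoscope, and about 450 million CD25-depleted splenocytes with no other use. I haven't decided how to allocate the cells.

Best answer: People often worry that their mice are too clean for colitis, but your room's record covers that.

The risk is letting the supply set the dose. Every portion of a suspension has the same ratios, so portion size looks harmless. But when cells cooperate to build a feedback control, their head count can decide whether it ever works.

Sharing everything out gives 45 million per mouse. At around 40 million, this preparation provides some 6 million conventional CD4 cells, which can re-establish regulatory T cells in company with B cells and CD25−Foxp3+ cells that survive depletion. Your trainees could spend the day viewing normal colons.

Twice the effective dose of whole splenocytes can mean no disease, even though generous purified CD4 transfers work. Stain an aliquot for CD4, CD25, Foxp3 and CD19, then divide 3 million by the CD4+CD25− fraction to get your viable cell dose. At 15%, that is 20 million each. Inject that amount and leave the surplus out.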